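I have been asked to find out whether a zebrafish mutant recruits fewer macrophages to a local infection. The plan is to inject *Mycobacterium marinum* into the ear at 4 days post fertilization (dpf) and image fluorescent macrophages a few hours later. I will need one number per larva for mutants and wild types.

At this age macrophages gather around the vesicle, so counting only inside would miss them. Entry is poorer than at 3 dpf, though that evidence is qualitative. I'll first image the surroundings in infected and mock-injected wild types. If many recruits lie outside, I could add a surrounding band, but that measure is unvalidated. Since I can choose the age, I'd switch to 3 dpf, where inside counts at four hours work. Any infection-specific claim would also need uninfected tail amputations. I'll book the pilot imaging before drawing a boundary.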